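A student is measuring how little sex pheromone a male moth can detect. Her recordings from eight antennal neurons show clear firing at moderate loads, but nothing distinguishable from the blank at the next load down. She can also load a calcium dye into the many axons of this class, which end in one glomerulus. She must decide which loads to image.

**1. Most people would first drop the ineffective load. Why keep it?**
Imaging pools many axons on each trial, potentially exposing increments that an eight-cell average misses.

**2. How can she judge her chances?**
She multiplies one cell's plausible signal-to-noise ratio by √N for N axons. A hundred give at most tenfold improvement, before optical and shared noise. Evidence is limited, so she should test whole-glomerulus responses against blanks.

**3. Would brighter terminals after a treatment prove greater receptor sensitivity?**
No. Calcium can change independently of firing, so she also needs spike dose-response curves.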